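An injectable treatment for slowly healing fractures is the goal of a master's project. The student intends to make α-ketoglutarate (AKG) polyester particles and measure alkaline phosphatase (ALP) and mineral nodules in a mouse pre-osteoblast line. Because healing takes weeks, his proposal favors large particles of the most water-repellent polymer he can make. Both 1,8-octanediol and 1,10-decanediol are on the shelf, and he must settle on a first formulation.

Use octanediol, and make the particles small.

**Why pass over the more water-repellent option?**

The diol is part of the dose. Cells engulf the polyester, which yields one diol per AKG. Decanediol particles can depress ALP and boost inflammatory cytokines in stimulated macrophages. Better-tolerated octanediol gives particles that encourage differentiation while leaving those cytokines largely alone. Designing for slow breakdown can therefore reverse the benefit.

**What should he make?**

He should heat equimolar AKG and octanediol with stirring for 36 hours at 120 °C under vacuum, then precipitate from dichloromethane into methanol. Next he dissolves 50 mg in 1 mL dichloromethane and probe-sonicates it in 10 mL of 2% polyvinyl alcohol for two minutes. Expect particles around 100 nm, needing about half the dose of micron-sized ones.

**What would justify continuing?**

ALP and mineralization must surpass untreated cells, free diol and size-matched PLGA. Macrophages should be examined with and without lipopolysaccharide. These checks matter because the diol ranking rests on limited culture work, and bone repair by particles alone remains unproven.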